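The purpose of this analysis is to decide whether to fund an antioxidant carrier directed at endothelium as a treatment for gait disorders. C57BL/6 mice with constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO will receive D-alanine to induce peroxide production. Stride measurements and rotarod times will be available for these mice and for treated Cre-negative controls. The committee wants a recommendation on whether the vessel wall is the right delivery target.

The funding decision will require a second cross. In the proposed mice, the enzyme is present in the great majority of lumbar dorsal root ganglion (DRG) and nodose neurons, and activation causes sensory ganglion degeneration and ataxia. Poor gait relative to controls could therefore lead us to deliver a drug to the wrong cells.

The same allele will be bred to Tie2-Cre (JAX 008863), which expresses it in arteries but not detectably in DRG neurons. After verifying vascular enzyme activity in both lines, we will match age, dose and duration. The primary analysis will compare the two lines' deficits, each measured against its own Cre-negative littermates.

Tie2-Cre does not produce ataxia with this enzyme, so we expect the lines to differ. That outcome would implicate neurons, while leaving room for an endothelial contribution. A shared deficit would support the vascular target, with blood cells as a remaining alternative. If impairment appears only with Cdh5-Cre, we will advise against funding the carrier on the strength of this model.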